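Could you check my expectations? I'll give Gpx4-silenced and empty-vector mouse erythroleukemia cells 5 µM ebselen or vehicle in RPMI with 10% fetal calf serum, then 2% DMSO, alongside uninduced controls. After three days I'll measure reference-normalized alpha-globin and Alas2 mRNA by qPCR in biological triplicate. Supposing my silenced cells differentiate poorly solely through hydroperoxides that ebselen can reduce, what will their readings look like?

Let's start with how much ebselen the cells actually see. We add 5 µM, while 10% serum supplies roughly 30 to 40 µM albumin, a good fraction of it carrying a free thiol. Most ebselen will bind there, leaving a much lower free concentration. Could that abolish rescue? The selenium–sulfur linkage exchanges with other thiols, so albumin acts largely as a reservoir from which the drug can still reach cells.

Next we ask whether it runs out. We have only 5 nmol per mL, but ebselen is a catalyst, recycled by glutathione and the thioredoxin system. Cells hold glutathione at millimolar levels and continually regenerate it, so peroxide removal isn't limited to one molecule per ebselen. Some drug will be lost over three days, which could make rescue incomplete, but it is present during the early period when cells commit to differentiation.

Could it kill the cells instead? Ebselen does modify protein thiols, but toxicity in serum generally takes roughly tens of micromolar. We are several-fold below that, with albumin buffering the exposure, so killing sufficient to mask rescue is unlikely. Your ebselen-treated empty-vector cells would also reveal any general suppression of differentiation.

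On your assumption, then, we expect rescue. Uninduced cells should have low alpha-globin and Alas2 mRNA, with little effect of ebselen. After three days in DMSO, empty-vector cells should induce both strongly, with or without the drug, while vehicle-treated silenced cells should show a blunted rise. Silenced cells given ebselen and DMSO should read clearly above their vehicle counterparts for both transcripts, approaching the induced empty-vector levels. Gpx4 itself will remain silenced, because ebselen substitutes for its peroxidase activity.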